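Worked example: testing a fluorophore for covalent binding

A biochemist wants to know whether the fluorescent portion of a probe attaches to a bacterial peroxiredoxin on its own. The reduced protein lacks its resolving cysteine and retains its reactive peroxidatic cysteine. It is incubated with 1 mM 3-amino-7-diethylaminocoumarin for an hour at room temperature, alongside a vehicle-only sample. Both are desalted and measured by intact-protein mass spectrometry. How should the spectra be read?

Compare the treated spectrum directly with the vehicle spectrum, expecting the same parent mass. Extra assignments are needed when the dye is an aryl-type azide, because at millimolar concentration it can modify a reactive thiol without copper or alkyne. One then lists a sulfenamide at the azide mass minus 28.01 Da and sulfur loss at −32.06 Da. This dye is the amine, so it has no azide for the cysteine to attack and neither product is expected. Matching spectra mean that the fluorophore gave no detectable covalent labeling under these conditions.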